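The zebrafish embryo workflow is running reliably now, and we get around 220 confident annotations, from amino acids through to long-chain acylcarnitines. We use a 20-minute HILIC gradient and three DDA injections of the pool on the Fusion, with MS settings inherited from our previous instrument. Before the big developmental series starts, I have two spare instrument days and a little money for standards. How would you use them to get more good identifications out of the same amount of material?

I'd spend the first day tuning the inherited MS2 settings and the second on iterative DDA and standards. Keep the gradient, since it works and your retention times depend on it.

On day one, compare settings on a single pool. Start with MS1 at 60,000, MS2 at 30,000, 1.2 Da isolation, AGC 5e4, 54 ms maximum injection time and stepped HCD at 20/35/50. Use a cycle of about a second and dynamic exclusion of roughly one peak width. Make sure singly charged ions are allowed and peptide filters are off. Then try 100 to 150 ms for weak precursors, judging by good library matches rather than spectrum count.

Check the MS2 scan range particularly, before adjusting collision energy. In Orbitrap HCD scans, the Fusion can transmit ions poorly above roughly five times the first mass, so an inherited start of 50 suits amino acids but can cost you fragments and surviving precursors above about 250. This doesn't hold in every lab, so compare starts of 50, 85 and the automatic range, watching absolute intensities of palmitoylcarnitine's heavy ions. If they recover, start at 85 or just below, keeping the acylcarnitine fragment at 85.028 in range. Give precursors below 250 their own scan from 50 to retain amino acid fragments at 70, 72 and 84.

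On day two, replace the three repeat injections, which tend to pick the same abundant ions, with successive exclusion rounds. Exclude blank ions first, then whatever already has a good spectrum, and finish with an inclusion list of real features still missing one. Manual lists work if you lack AcquireX. If you only run positive mode, give one injection to negative, which may be your biggest gain through organic acids, sugar phosphates and nucleotides. Make sure the pool spans all your developmental stages.

Order the standards now, choosing perhaps 15 to 25 that settle biologically important ambiguities, such as leucine and isoleucine or short-chain acylcarnitine isomers. Run them at about 1 to 10 µM, with isomers in separate mixes, both neat and spiked into the pool because HILIC retention shifts with matrix.

Save the last two hours to check that the final method still gives about ten MS1 points per peak, and freeze single-use pool aliquots to carry your library's retention times into the series.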